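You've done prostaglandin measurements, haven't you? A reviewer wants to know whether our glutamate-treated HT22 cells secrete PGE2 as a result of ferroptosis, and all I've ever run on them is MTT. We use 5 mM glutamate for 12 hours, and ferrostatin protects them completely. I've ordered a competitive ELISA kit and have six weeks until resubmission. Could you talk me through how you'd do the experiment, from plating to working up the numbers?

I haven't worked at a bench, but I'd seed about 50,000 cells per well in 12-well plates overnight, confirming killing at that density. Compare vehicle, glutamate, ferrostatin and both in 0.5 mL, adding glutamate plus 10 µM indomethacin to test COX dependence and cell-free medium for serum background.

Collect at 6, 9 and 12 hours, measuring LDH alongside, since PGE2 rising first argues against simple leakage. Add indomethacin, spin and freeze at -80°C.

Assay duplicates with standards in matching medium, fit a four-parameter curve, and stay within 20 to 80% of maximum binding. Pilot first, concentrating by C18 extraction if needed.

Report pg per cells seeded, because death distorts protein normalization. Analyze logged values from four independent experiments by repeated-measures two-way ANOVA. Ferrostatin may lower basal PGE2 too, so test the interaction. A rise above vehicle and cell-free medium shows release. It supports ferroptosis dependence if glutamate plus ferrostatin stays near ferrostatin alone, with both in assay range.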